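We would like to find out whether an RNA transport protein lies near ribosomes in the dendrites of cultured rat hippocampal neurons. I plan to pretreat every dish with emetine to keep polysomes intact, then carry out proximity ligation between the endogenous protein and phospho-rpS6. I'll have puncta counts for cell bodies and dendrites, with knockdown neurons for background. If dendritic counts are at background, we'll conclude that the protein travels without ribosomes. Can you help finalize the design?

That conclusion could mistake an effect of emetine for the normal state of a dendrite. Emetine reduces the ligation signal between one polysome-associated protein and phospho-rpS6 in HeLa cells, and so does an hour of cycloheximide at 200 µg/ml. Whether neurons respond this way is open, and your knockdown control cannot tell you.

Fix sister dishes without any drug and make them your reference. If the polysomes need stabilizing, add dishes given 100 µg/ml cycloheximide for 15 minutes, which leaves the HeLa signal intact. Stain everything together, and compare treated with untreated counts separately in cell bodies and dendrites.

Should a drug lower the counts, measure the transport protein and phospho-rpS6 under each condition, and look for loss of the protein from ribosomal fractions on a sucrose gradient. You need those checks before claiming release, because a scarcer or less accessible target could also give fewer puncta.

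Judge dendritic proximity from the untreated neurons. Replace emetine with mild cycloheximide only if it reproduces their signal, and otherwise work without an inhibitor.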